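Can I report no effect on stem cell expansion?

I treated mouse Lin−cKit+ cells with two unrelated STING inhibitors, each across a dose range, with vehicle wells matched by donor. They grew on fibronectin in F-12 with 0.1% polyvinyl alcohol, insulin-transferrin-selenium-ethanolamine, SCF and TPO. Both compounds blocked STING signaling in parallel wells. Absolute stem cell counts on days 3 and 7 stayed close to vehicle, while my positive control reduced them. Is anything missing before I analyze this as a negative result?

You can go ahead. A negative result for an interferon-linked pathway deserves suspicion when it comes from an albumin-containing medium such as SFEM. Cells there differentiate and release inflammatory cytokines that may substitute for the blocked signal, and albumin may bind the drug too. The remedy is to retest in polyvinyl alcohol medium. Your recipe already is that medium and contains no albumin, so an extra SFEM arm is unnecessary for your question.

Use the ordinary paired analysis. For each donor and dose, divide the inhibitor count by the vehicle count and take the logarithm. Calculate the mean and its 95% confidence interval across donors, then convert back to a fold change. Treat mice as the replicates, and check that the interval excludes the smallest loss you would consider meaningful.

If it does, your two compounds, confirmed pathway blockade and working positive control make a sound negative. Write that STING inhibition did not detectably reduce phenotypic stem cell expansion over seven days under these conditions. A statement about repopulating ability would require transplantation.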